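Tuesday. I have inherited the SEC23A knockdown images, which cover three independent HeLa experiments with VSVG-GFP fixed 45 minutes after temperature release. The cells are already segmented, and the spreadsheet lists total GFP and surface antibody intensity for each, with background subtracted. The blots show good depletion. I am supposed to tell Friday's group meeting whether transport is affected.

My instinct is to trim the glaring cells and average the others. But SEC23B probably copes until cargo is abundant, so I would be deleting the cells most likely to show a defect. They stay, provided they are healthy and unsaturated.

I'll fix the boundaries first, taking each experiment's brightest control fifth as high, halving the remainder, and applying those limits to both conditions. Then I'll divide knockdown by control median surface/total in each class and show all three, leading with high. That cutoff is only a starting point, so I'll shift it and see whether my answer holds.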